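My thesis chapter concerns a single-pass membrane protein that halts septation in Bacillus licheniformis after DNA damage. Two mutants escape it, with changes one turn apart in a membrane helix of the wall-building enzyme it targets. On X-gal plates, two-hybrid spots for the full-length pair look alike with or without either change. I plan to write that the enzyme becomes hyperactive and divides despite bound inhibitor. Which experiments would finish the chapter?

Writing that now could describe an ordinary enzyme as hyperactive when it has merely stopped recruiting its inhibitor. Full-length spots can look identical even when septal recruitment has disappeared. Overexpression or extra contacts might contribute, but the cause and frequency are unknown, so test your strains directly.

Above all, image the inhibitor in cells carrying each change at the native locus, where wild-type enzyme cannot mask the defect. Label division rings independently in another colour and score the proportion containing inhibitor. Confirm that the fluorescent fusion is whole and equally abundant. Should proteolysis interfere, remove the responsible protease from parent and mutants alike. With those controls, intact rings and dispersed inhibitor mean recruitment has failed.

Second, find the part that carries the inhibitor to the septum by shortening it and exchanging domains with a similarly oriented membrane protein. Score position separately from growth arrest, because a faintly localizing, harmless helix is a suitable probe. Skip the segment experiments if no stable piece localizes alone.

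Third, redo your plates with that piece against wild-type and mutant enzymes, spotting the full-length pairs next to them. Look for a decrease that appears only with the piece.

Fourth, verify it by co-immunoprecipitating piece and enzyme from B. licheniformis, normalizing to wild type over independent cultures. A split fluorescent protein can optionally locate the association.

Fifth, establish specificity. Localization should vanish on depleting this enzyme but survive depletion of another complex member. Altering the inhibitor's proposed contact face should remove both localization and arrest. A structural prediction cannot replace these tests.

Finally, measure cells without inhibitor. Short cells or continued recruitment would justify investigating activation or tolerance. Normal length, empty rings and reduced segment binding would make this a chapter about impaired recruitment, leaving open how the inhibitor blocks the enzyme once it arrives.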